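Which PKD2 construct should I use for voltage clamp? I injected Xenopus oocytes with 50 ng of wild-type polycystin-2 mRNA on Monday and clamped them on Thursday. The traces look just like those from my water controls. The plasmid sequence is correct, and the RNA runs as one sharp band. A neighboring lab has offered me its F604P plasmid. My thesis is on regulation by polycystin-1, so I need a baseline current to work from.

Keep your wild type, raise the dose to about 90 ng, and clamp the following Monday. Polycystin-2 alone can give measurable current after seven days, although that same amount shows nothing on days 3–5. Leave calcium out of the recording bath. This timing rests on one lab's experience, so compare with equally old water controls and check that the pore mutant D643K, co-injected 1:1, suppresses the signal.

F604P could send your thesis the wrong way. Polycystin-1 bearing an immunoglobulin kappa signal peptide boosts wild-type current, yet it decreases inward current through F604P.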